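An enzymologist would expect overnight dialysis to strip a protein of its fuel. Yet a shortened DNA-unwinding enzyme can still work afterwards without added ATP, probably because nucleotide stays bound to it. An essential fuel thus appears dispensable.

Tobacco cell lysate can likewise put an unnatural amino acid into protein without the engineered enzyme normally supplied for the purpose. Native enzymes probably substitute for it, so omitting it leaves a signal. Both preparations seem to contain what the experimenter withheld.

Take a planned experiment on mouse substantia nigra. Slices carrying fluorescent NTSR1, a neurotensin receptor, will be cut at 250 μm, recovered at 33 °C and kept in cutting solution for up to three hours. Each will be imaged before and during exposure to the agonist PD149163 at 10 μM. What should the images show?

The first image counts as unstimulated only if the tissue provides no stimulus itself. Otherwise, part of the effect precedes the measurement. Neurotensin, probably released by slicing, is the counterpart of the retained fuel and native enzymes. Even healthy neurons may therefore start with many puncta and gain few, making the agonist look feeble.

The remedy here is temporary blockade. Recover and hold slices in 1 μM SR48692, a reversible antagonist, and remove it only on transfer to the microscope. Record a drug-free baseline, then apply 10 μM PD149163. Some starting puncta will remain, but despite carryover, counts should climb clear of untreated controls within 15–30 minutes.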